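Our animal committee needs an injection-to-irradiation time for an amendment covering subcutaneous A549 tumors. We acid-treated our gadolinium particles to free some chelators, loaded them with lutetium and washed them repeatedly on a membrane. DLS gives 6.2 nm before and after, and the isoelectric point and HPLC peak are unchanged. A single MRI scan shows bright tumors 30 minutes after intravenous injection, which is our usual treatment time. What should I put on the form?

Write that a pilot will determine the time. A bright tumor can coexist with heavily loaded blood, and your unchanged bench results cannot guarantee unchanged pharmacokinetics. Near the renal limit, 1–2 nm matters and DLS may not register it, so measure parent and product by Taylor dispersion.

Request at least three mice per particle at each of 30 minutes, 1, 4 and 24 hours, and day 7, even if sizes agree. After the treatment dose, quantify both metals, and choose a time when tumor retains plenty but blood and normal in-field tissue have largely emptied.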